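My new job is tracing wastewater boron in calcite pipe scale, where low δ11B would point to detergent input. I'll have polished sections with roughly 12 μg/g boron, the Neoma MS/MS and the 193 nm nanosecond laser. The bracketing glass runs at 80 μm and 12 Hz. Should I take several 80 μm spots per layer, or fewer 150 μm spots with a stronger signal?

The second choice buys counts by departing from the conditions of calibration. A reference can't correct for an effect that it never experiences, so I might be trading visible noise for hidden bias.

At 150 μm the scale would have about three and a half times the glass's beam area. On this instrument that makes carbonate read heavy, although the older literature would have me expect light. A heavy bias could disguise the very detergent signature I'm looking for.

I'll take the 80 μm spots, with scale and glass both at 4.5 J/cm² and 12 Hz. Porous layers may ablate faster, but I won't shrink the beam for them, since matching diameter beats matching mass here. If 11B falls well short of 40 mV on the 10^11 Ω amplifiers, I'll enlarge both beams together and recheck a carbonate secondary standard.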